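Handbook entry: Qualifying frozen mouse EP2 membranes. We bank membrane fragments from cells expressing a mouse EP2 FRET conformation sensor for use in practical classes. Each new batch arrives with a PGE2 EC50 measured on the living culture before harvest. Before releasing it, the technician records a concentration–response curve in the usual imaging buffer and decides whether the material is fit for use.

1. Plan for an EC50 roughly 10 to 30 times the culture's value. Breaking cells often lowers prostanoid receptor affinity, even with matched buffer and an unamplified readout, so demanding the original potency could reject good batches.

2. Give one aliquot a concentration A of ten times the cellular EC50, then saturate it. With fractional response f and a Hill slope of one, EC50 = A(1 − f)/f. This shows whether the range needs recentring.

3. Prepare 0.3, 1, 3, 10, 30, 100, 300 and 1,000 times the cellular EC50, if soluble. A series centred on the old value may never level off.

4. Measure living cells in parallel. Findings vary between laboratories, and applying these factors to mouse EP2 is an extrapolation that you must check.

5. Examine raw baselines, amplitudes and plateaus before normalizing, because scaling conceals weak or unfinished curves. More agonist may not rescue a flat one.

6. Write both EC50 values on the batch sheet with their preparations, so that users dose from the right one.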